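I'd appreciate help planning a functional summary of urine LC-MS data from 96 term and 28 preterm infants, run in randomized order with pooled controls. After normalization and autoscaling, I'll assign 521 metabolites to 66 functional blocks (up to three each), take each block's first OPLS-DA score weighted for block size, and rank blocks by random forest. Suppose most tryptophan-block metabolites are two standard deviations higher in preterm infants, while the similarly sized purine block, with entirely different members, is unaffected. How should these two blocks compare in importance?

Each block's predictive OPLS-DA score combines its metabolites in the direction that best tracks birth group. Consistent shifts reinforce one another, and the forest favours scores that split the infants cleanly.

Could compressing the data into overlapping, weighted blocks create the ranking by itself? Size weighting only rescales a score, which leaves tree splits unchanged, and these two blocks share no members, so tryptophan signal is not copied into the purine score. Supervised fitting does give an unaffected block some chance separation. With roughly 8 to 24 metabolites per block and 124 infants, however, that is roughly 0.6 to 1 standard deviation. The tryptophan score should separate the groups by about two standard deviations even if its members are highly correlated, and by more if they are not. The procedure is very unlikely to close that gap.

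The tryptophan block should therefore rank well above the purine block. Expect it at or near the top, possibly sharing importance with blocks containing the same elevated metabolites, while purine sits in the low background.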